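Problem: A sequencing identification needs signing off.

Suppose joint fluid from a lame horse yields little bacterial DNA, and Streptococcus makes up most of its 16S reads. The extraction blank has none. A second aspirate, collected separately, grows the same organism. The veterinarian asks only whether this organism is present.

Action: Cite the culture alongside the sequence result, because reagent DNA cannot grow from a separate aspirate.

A clean blank alone would be weak support. In sparse specimens, minor contaminants turn up in occasional reactions and often miss the controls. Calls resting on sequence alone therefore need comparison with a consistent dominant contaminant or, lacking one, a load measurement and replicate PCRs if load is low. Here the only organism in question dominates the reads and has been grown independently. No extra filtering is needed, so report Streptococcus as present.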